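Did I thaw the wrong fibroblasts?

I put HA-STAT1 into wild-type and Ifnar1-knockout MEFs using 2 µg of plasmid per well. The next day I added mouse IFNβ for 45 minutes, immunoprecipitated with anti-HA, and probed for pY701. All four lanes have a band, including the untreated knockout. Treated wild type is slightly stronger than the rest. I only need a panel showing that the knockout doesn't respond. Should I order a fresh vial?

Best answer: Before ordering, stimulate both lines without transfecting them and blot endogenous STAT1. If only wild type responds, you have your panel.

Overexpression alone can put phosphate on Y701, even in cells lacking IFNAR1. That hides the difference between genotypes, and your IP retains the background because HA-STAT1 itself carries it. Type I interferon released after transfection couldn't explain a band in a true knockout. The evidence here is thin, the kinase is unknown, and other systems give clean, interferon-dependent phosphorylation of tagged STAT1.

If the panel must use HA, try a descending plasmid series in both genotypes, with and without IFNβ, alongside empty-vector and untransfected wells. Blot the inputs and score tagged and native STAT1 separately, remembering that transfection can activate the native protein too. Background that appears with empty vector and disappears in knockouts suggests secreted interferon. Background that tracks STAT1 dose and survives in knockouts suggests overexpression.

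Normalize pY701 to total STAT1, then divide treated by untreated. Look for a dose giving strong wild-type induction and faint, unchanged knockout bands. Reducing expression is sensible, though unproven.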